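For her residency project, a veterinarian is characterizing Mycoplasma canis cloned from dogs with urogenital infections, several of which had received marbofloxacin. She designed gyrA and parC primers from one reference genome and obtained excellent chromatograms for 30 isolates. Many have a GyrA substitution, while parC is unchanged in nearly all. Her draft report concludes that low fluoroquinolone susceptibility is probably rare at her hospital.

All her primers descend from one genome, so she has never established how many parC homologs her isolates carry.

**1. How could excellent chromatograms mislead her?**

They describe only the amplified copy. In the related M. bovirhinis, Japanese isolates usually have a divergent parC′ as well as parC, and the Ser80 change is often restricted to parC′. Ordinary parC then looks normal. That species needs separate gyrA, parC and parC′ reactions, with low susceptibility predicted from a GyrA Ser83 change plus a Ser80 change in either homolog (E. coli numbering).

**2. How can she look for the same problem?**

She should measure MICs on a subset and sequence genomes from isolates with high values but unchanged parC. A tblastn search with ParC, under genetic code 4, can reveal divergent hits other than GyrA. Each homolog found needs its own primers and must be tested in all 30 isolates.

**3. May she simply borrow the cattle rule?**

No. Neither the extra gene nor its interpretation can be assumed in M. canis, and even in M. bovirhinis its function is untested. She must compare her genotypes with her own MICs.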